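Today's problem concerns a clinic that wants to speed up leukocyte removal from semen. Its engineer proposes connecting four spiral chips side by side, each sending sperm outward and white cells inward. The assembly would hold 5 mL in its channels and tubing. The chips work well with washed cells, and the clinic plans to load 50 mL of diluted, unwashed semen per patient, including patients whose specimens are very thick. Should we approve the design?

Before answering, ask how many passes a thick specimen needs. Washed cells will give you too hopeful a number. In viscous semen, a 50-fold dilution can still leave the large-particle stream running into the sperm outlet, so expect to retain well over half of it at first. Meanwhile, the sperm behave perfectly.

Apparently, some gel persists and takes over the inner wall until recirculation breaks it down or flushes it away. Nobody has confirmed that mechanism, but the practical consequence is clear. The opening pass or two prepare the fluid, and the passes that follow do the purifying. You should budget for four.

Now halve the volume with me: 50, 25, about 12, about 6, about 3 mL. That last figure is below the assembly's 5 mL dead volume. The extra chips have cost us one of the passes that actually remove cells! We need fewer chips or more starting material.

Here is how I would test the revised system. Let each liquefied specimen drip, and call it low viscosity for a thread up to 2 cm, intermediate for 2-4 cm, and high for anything longer. Only low-grade or washed specimens should escape conditioning. Dilute about 50-fold, and spike with fluorescent beads, using 10 µm to represent white cells and 6 µm to trace sperm. Hold each chip at its washed-cell flow rate. Cycle the outer product back through, with the inner going to waste.

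At every round, tally sperm and beads, and photograph the large-bead stream to see it move home to the inner wall. Record the share of those beads retained, then multiply the shares, c1 × c2 × … × cn, without assuming that they match. Stop once the product meets your target. A stream that stays displaced means you need extra dilution or a prewash.

These expectations come from beads, one layout, and a small donor pool, so have the clinic confirm them with real white cells. Promise no selection for motility or viability.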